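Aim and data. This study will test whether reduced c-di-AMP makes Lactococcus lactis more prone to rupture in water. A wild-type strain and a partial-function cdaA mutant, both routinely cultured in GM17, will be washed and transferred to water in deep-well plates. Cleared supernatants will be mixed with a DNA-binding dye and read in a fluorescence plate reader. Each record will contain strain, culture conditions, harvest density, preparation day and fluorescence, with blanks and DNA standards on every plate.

Primary comparison. Only cultures whose final growth was in unsalted glucose-yeast extract broth will enter the main contrast. We will convert blank-corrected fluorescence to DNA, divide by harvest OD600 and compare strains within each day. GM17, heart infusion and NaCl pregrowth can suppress mutant lysis whatever the detector, so using or pooling such cultures would shrink the difference. GM17 will supply starters, and salted cultures will be analyzed separately as rescue controls. Because existing support is sparse and gel-based, a pilot will compare media, and no effect size is assumed.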